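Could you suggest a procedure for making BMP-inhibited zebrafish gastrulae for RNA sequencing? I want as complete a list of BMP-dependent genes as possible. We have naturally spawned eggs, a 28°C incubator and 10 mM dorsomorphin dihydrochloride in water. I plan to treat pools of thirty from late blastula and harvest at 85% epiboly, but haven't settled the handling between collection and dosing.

Start with the fact that your material comes in a wrapper. A treatment that only partly gets past one can still produce respectable data, with no sign of what is missing. In bacterial proteomics, a brief acid treatment kills Staphylococcus aureus and yields normal amounts of protein, yet gives far fewer identified peptides than smashing the cells with beads, possibly because the wall is incompletely opened.

Your wrapper is the chorion, which probably restricts the inhibitor's entry. You could get excellent libraries and a misleadingly short gene list.

So dechorionate before adding the drug. At 10 μM, this salt moderately dorsalizes naked embryos, whereas one laboratory reports a much weaker effect on intact ones.

At about 3 hours, swirl all embryos, including controls, gently in 0.5 mg/mL pronase until the first chorions collapse. Wash three times in E3. Keep them submerged, using a wide, fire-polished pipette and dishes thinly coated with 1% agarose. At 4–4.3 hours, move each pool into 5 mL of E3 containing 5 μL of stock, or water for controls, and incubate in the dark. Before paying for sequencing, raise a few treated siblings and confirm elongation at early somite stages and tail defects at one day.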